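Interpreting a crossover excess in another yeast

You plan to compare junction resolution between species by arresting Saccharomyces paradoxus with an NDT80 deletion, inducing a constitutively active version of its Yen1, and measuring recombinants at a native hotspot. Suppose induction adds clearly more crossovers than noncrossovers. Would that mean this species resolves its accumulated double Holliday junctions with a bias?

That result alone would not settle it. At HIS4::LEU2 in arrested S. cerevisiae, Yen1ON yields excess crossovers while double-strand breaks continue, and about equal products after they cease. In another species at a native hotspot, treat this as a risk to check.

Track uninduced cells through the same window. If both products hold steady and breaks are near background, the problem is unlikely.

Otherwise, let junctions form and stop breakage before inducing. In S. cerevisiae, this is done with REC104-FRB anchor-away, adding 1 µg/mL rapamycin at seven hours and inducing at eight. Build an equivalent strain, time the shutoff to full synapsis in most cells, and wait for breaks to approach background. Run rapamycin and DMSO cultures, each with and without inducer, and verify a plateau with rapamycin alone.

Divide the crossover increase by the noncrossover increase in the induced shutoff culture. Compare this with the DMSO ratio after subtracting uninduced increases. Report an excess that vanishes as dependent on continuing breaks, and assign one that remains mainly to processing of accumulated junctions.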